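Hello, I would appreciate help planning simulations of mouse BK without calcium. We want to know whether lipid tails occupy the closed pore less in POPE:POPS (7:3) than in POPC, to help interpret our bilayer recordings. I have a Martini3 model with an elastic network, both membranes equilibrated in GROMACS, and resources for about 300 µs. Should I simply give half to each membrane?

I would divide it among six conditions: your two membranes and pure POPE, each with a wet and a dry pore. POPE helps isolate charge, but hydration matters most. Calcium-free BK tends to dewet atomistically, while your model may stay flooded, admitting little lipid and showing a membrane preference that drying removes.

First, prepare the dry systems by deleting cavity water. Apply V = ½k(R − r)² to water alone for r < R, measuring r from the centre of a pore-lining backbone ring. Use a negative-radius spherical flat-bottomed restraint with all water references at that centre. Start at R = 1.1 nm and tune R and k to dry just the cavity.

Next, restrain every system's backbone at roughly 1 kJ/mol/nm², confirm alignment, and spend 50 µs per condition across independent builds.

Finally, count pore water, headgroups, tails and individual lipids, and compare membranes within each hydration condition. Experience with this is limited, so verify that your network actually leaves the wet systems wet. Imposed drying will not tell you how often BK dewets.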